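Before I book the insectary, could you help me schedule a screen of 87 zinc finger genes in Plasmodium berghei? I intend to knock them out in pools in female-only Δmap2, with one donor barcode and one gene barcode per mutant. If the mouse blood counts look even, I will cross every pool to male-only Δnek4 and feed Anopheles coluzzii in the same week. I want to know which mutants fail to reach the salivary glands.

Build the pools in Δhap2, and book a pilot first. With Δnek4 males in Anopheles coluzzii, the Δmap2 barcode drops under its expected 50% of reads and fluctuates widely in oocysts and gland sporozoites. It stays level in blood, so your proposed checkpoint would give no warning.

Make three pools of 29, with every mutant starting at 1% or more, and keep mouse passages few. Infect mice with pool blood and Δnek4 blood mixed 2:1, matched at 6–8% parasitemia. At 3–4%, feed four replicates of 30–50 mosquitoes.

Take just one pool through initially. Calculate donor reads over total barcode reads in blood 5–8 days after transfection, midguts 12 days after feeding and glands at 21 days. Count some oocysts too, since that ratio hides losses affecting both barcodes equally. Scarce oocysts call for a better infection and repeat PCR. Plentiful oocysts with a low or unstable ratio call for another donor.

The male's intact copy can rescue a knockout, so don't label unchanged genes dispensable. Book the remaining feeds when well-infected mosquitoes give ratios near 50%.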